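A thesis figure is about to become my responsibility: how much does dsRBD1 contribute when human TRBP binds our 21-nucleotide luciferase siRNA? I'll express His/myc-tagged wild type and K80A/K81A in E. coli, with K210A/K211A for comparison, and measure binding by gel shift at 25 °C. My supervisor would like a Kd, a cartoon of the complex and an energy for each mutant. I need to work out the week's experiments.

The tempting route is to see one mutant band, draw one protein on the duplex, and take the logarithm of the Kd ratio. But either mutation collapses TRBP's two steps into one, around 50 to 100 times weaker than wild type's first, while making the complex bigger. The cartoon and the energy both depend on size, so column time is my priority.

1. I'll titrate each protein to 1,300 nM with 0.5 nM labeled siRNA and fit the binding curves, keeping the two wild-type steps separate. The variants must share a gel with wild type, or I could overlook their slower migration. Wild type itself seems to carry two proteins at the top concentration, so that lane is no 1:1 marker.

2. I'll equilibrate a calibrated Superdex 200 in 150 mM NaCl and load 300 nM siRNA with 330, 650 and 1,300 nM of each protein. That makes nine injections.

3. I'll add a run of siRNA by itself and runs of each protein by itself, to learn whether assembly in my preparations needs RNA.

4. I'll overlay the traces. Wild type's peak stays fixed from 650 to 1,300 nM, so I'm watching for mutant peaks that lie ahead of it or creep forward. With so much more RNA in these samples, I won't transfer an exact copy number to the gel.

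5. Should a mutant be too large on its own, I'll try repurifying it or changing the substitution. If we still want dsRBD1's own affinity, my first attempt will use the isolated domain, checked to be monomeric.

6. I'll use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.592 kcal/mol, only for steps of matching stoichiometry.

For any mutant with a larger or growing complex, the figure will show its apparent Kd and elution traces in place of the cartoon and energy.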